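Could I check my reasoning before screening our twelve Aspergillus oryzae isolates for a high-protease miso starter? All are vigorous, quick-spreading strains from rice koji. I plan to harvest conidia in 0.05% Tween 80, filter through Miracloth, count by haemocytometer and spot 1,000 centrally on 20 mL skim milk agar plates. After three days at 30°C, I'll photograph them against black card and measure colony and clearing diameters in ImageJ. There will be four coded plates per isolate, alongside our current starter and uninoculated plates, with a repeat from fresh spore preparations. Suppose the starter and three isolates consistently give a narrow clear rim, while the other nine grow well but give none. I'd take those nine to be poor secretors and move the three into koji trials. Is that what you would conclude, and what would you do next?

Picture two circles growing outward from the same spot. One is the edge of the fungus, and the other is the limit of casein digestion. We see a clear rim only when the second runs ahead of the first, so the rim reflects spreading speed and enzyme diffusion as well as secretion.

Some explanations are easy to set aside. Counted conidia and a fixed agar volume make unequal inoculum or depth unlikely, and uninoculated plates cover spontaneous clearing. Acid production can alter milk opacity, but proteolysis is the more plausible cause of a clear rim around this species.

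The difficulty is that these isolates all spread quickly, and even our working starter produces only a narrow rim. Digestion is barely winning the race in a strain we know is useful. A slightly faster isolate could secrete as much or more protease and cover its entire cleared zone with mycelium. Against black card, that pale growth would hide the transparent agar underneath. A truly poor secretor could also grow well and leave no rim, so our photographs would look the same in both cases. Fresh spores would reproduce the ambiguity, and dividing clearing diameter by colony diameter cannot recover an edge we cannot see.

Scraping off the colonies could reveal hidden clearing, and restricting their spread could make halos measurable. Neither would reliably rank performance on rice, however, where nutrients, moisture and pH change which proteases are made. With only twelve isolates, there is little to save by eliminating any on agar.

I would conclude that the three probably secrete protease and that the nine remain unclassified. I am quite sure that discarding them risks losing your best strain, although some may really be weak. My one change would be to select using small rice koji batches of all twelve alongside the starter, measuring casein digestion by their extracts per gram of dry koji at a pH relevant to miso.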